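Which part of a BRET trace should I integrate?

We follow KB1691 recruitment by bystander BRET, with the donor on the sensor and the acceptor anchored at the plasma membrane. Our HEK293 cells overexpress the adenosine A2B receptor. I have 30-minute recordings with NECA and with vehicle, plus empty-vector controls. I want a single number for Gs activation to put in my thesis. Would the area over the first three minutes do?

Best answer: That window is particularly likely to overstate Gs. A2B couples to Gq/11 as well, and KB1691 picks up a Gq/11-dependent signal despite its reputation as a Gs probe. At the cell surface, this arrives quickly and fades soon afterward. It needs both receptor and agonist, so neither of your controls can reveal it.

Repeat the experiment with two batches from one transfection. Incubate one with the Gq/11 blocker YM-254890 at 1 µM and the other with matched 0.1% DMSO for 30 minutes at 37°C. Do not wash the compound out. Collect five minutes of baseline, add NECA or vehicle, and record for another half hour.

Normalize each well's BRET ratio to its own baseline and subtract the vehicle average from the same batch. What remains in YM-254890 is your Gs response. Overlay the complete curves from both batches before choosing where to integrate it.

The evidence for this comes from split-luciferase assays. BRET follows the same recruitment, but check your setup by confirming that the blocker does nothing in Gαq/Gα11 double-knockout cells.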